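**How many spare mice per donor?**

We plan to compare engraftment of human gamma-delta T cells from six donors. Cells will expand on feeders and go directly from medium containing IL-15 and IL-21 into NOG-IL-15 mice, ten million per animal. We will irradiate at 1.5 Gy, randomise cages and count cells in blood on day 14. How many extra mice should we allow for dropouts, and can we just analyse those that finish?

**Best answer**

Before choosing a number, look at the abrupt move from one environment to another. Living cells respond to new surroundings according to where they have just been. Yeast raised on ethanol, for instance, drives its ADH2 promoter strongly, while yeast that reaches ethanol by exhausting glucose in minimal medium barely does, possibly because protein synthesis is limited.

Your cells may arrive still stimulated. Human NK cells expanded this way can cause weight loss within 24–48 hours, drastically so with some donors. If yours do likewise, dropouts will cluster by donor, and analysing finishers will underrepresent those donors. Spare mice won't remove that bias.

With NK cells, washing and withholding all cytokines for the final two to four days can prevent the loss without reducing engraftment. Findings vary between labs, and gamma-delta cells may neither cause the problem nor tolerate the rest. Pilot each donor with and without two cytokine-free days, including irradiation-only controls. Use 0.9 Gy four days beforehand, since 1.5 Gy is hard on this strain. Record viability, daily weights and engraftment, then size your groups from that pilot.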